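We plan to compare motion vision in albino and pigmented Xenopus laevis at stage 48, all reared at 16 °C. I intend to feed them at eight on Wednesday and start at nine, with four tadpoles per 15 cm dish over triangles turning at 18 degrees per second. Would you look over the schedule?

Drop Wednesday's breakfast, and clear the food from all tanks at nine on Tuesday. Just-fed tadpoles often swim too little for a direction call, which you could mistake for poor sight. The evidence is practical experience, and a 24-hour fast works, although other durations might too.

Score after 15 minutes, reverse the rotation, score 15 minutes later, and average. Compare both groups with equally fasted blind controls, without treating stillness as blindness. If color-avoidance training follows, hungry animals will fail to learn, so feed them right before it and keep food in each arena.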